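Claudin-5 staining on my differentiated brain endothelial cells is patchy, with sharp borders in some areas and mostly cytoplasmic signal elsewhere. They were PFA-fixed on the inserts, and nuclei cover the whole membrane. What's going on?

My best bet is uneven junction maturation, since sharp borders in some areas show that the antibody and protocol can work. Fixation is the next suspect, because claudin-5 often stains inconsistently after PFA. The third is patches of cells that never became properly endothelial, which full nuclear coverage doesn't exclude.

To separate these, cut one insert in half and fix one piece in methanol at −20 °C for 10 minutes, and the other in 4% PFA for 10 minutes followed by 0.1% Triton. Co-stain for VE-cadherin and ZO-1, and take z-stacks, since a wavy membrane can move junctions out of focus and make signal look cytoplasmic.

If methanol gives continuous borders, simply switch fixative. If claudin-5 stays cytoplasmic where VE-cadherin outlines the cells, the tight junctions are probably immature. Give them another two or three days, with astrocyte-conditioned medium or about 550 nM hydrocortisone. Let TEER guide the timing, as mouse ES-derived cells can need about a week on inserts, whereas many human iPSC models peak around day 2. If the patches lack VE-cadherin too, especially where nuclei are crowded or piled up, enrich for CD31-positive cells before seeding or revisit the differentiation.

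Rinse gently with warm PBS containing calcium and magnesium before fixing, as calcium-free washes can disrupt junctions quickly. If TEER and tracer permeability are as good as usual, a staining artefact becomes much more likely, and I'd carry on with experiments while you sort it out.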